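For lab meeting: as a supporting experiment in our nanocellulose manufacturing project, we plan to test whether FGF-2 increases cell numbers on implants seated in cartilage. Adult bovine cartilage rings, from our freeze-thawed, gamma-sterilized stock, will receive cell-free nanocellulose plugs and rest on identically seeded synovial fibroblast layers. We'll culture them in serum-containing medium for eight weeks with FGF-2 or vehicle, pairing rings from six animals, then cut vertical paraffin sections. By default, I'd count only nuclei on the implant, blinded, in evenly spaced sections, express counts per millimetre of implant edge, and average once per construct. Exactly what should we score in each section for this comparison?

The quantity wanted is the number of cells on the implant, so the first consideration is whether anything else could contribute nuclei there. The plugs start cell-free, and freeze-thawed, gamma-sterilized cartilage has no living chondrocytes to migrate or respond to FGF-2. Dead chondrocytes may retain stainable nuclei, but these stay in their lacunae, outside the counted region. Cells on the plug therefore derive from the seeded fibroblasts.

FGF-2 may also expand the underlying layer and increase colonization of the ring. That would matter for a claim that cells prefer nanocellulose, or that migration increased independently of proliferation. For the stated question, a larger supply of cells is simply one route to the effect. Normalizing to cells on the cartilage could cancel a real increase, since that reference would itself respond to treatment.

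The denominator could mislead if treatment changed it. However, mammalian cells have no cellulase, and the dead ring cannot grow over the plug, so implant edge length should be largely independent of FGF-2. Tissue area would be less suitable because it grows with the cells. Larger nuclei appear in slightly more sections, but this is a minor concern for a supporting comparison reported as nuclear profiles. Even spacing handles patchy colonization, blinding handles judgement at the boundary, and pairing handles differences between animals.

None of these risks warrants additional scoring, and the default can go ahead. In each section, count the nuclei on the implant, excluding those on or within cartilage and in the underlying layer, and divide by the length of implant edge examined. Average once per construct and compare FGF-2 with vehicle across the six animal pairs.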